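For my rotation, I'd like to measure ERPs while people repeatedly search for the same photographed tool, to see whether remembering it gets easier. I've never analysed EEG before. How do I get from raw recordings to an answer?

I'd use EEGLAB with ERPLAB to test whether the response to the tool cue shrinks over repetitions. MNE-Python is equally good if your lab prefers Python. Practise first with Steve Luck's free Applied Event-Related Potential Data Analysis, which includes example data.

Aim for 20 to 25 people, each doing about 60 runs of six trials, with a new tool per run and a second between cue and search. Pilot one person all the way through, checking that event codes identify every repetition.

- Filter at 0.1 to 30 Hz, mark bad channels and reference to averaged mastoids.
- Remove blinks with independent component analysis, then interpolate the bad channels.
- Cut epochs from 200 ms before to 1000 ms after the cue, subtracting the pre-cue baseline.
- Reject epochs exceeding roughly 100 µV, then average by person and repetition.
- Pooling repetitions, plot Fz, Cz and Pz and map 475 to 700 ms. Photographs may give a frontocentral negative slow wave where simple shapes give a late positive component.
- Measure signed mean voltage in that window at Cz. Score the earlier N2 (200 to 250 ms) and N400 (350 to 450 ms) separately, since they track novelty and familiarity.
- Subtract each person's first presentation from their later average and test the differences against zero.

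If the wave is negative, rising voltage means it is shrinking, so don't read that as growing effort. A smaller wave with faster, equally accurate responses would fit reduced working memory demand, although it could also reflect familiarity. For a more specific measure, use contralateral delay activity, which needs side-presented cues and more trials, so decide before recording.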